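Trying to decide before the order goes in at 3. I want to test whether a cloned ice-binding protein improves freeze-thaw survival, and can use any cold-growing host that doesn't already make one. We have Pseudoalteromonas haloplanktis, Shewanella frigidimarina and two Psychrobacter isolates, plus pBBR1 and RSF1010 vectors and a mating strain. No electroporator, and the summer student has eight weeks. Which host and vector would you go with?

I'd use Pseudoalteromonas haloplanktis with the RSF1010 vector, delivered by conjugation. It grows quickly in the cold and, particularly if yours is TAC125, has well-established mating methods. Replication of your particular vector is the main uncertainty, so test that first. Skip S. frigidimarina, since the species includes a known ice-binding protein producer.

1. Before ordering, search your strain's genome, if available, for DUF3494 proteins. Order the gene with a His tag, a secretion signal and ends compatible with both vectors, plus screening primers and DAP if your donor needs it.
2. In weeks one and two, check antibiotic sensitivity and mate both empty vectors into P. haloplanktis and both Psychrobacter isolates. Mate overnight at about 20 °C, then select at 15 °C without DAP, or at 4 °C if the donor isn't auxotrophic.
3. In weeks three to five, introduce the construct and confirm expression by western blot. Check ice recrystallization inhibition too, including the empty-vector host to exclude native activity.
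4. In weeks six to eight, compare colony counts against the empty-vector control after zero, one, three and five freeze-thaw cycles at −20 °C. Use three independent cultures at matched density, without glycerol.

If P. haloplanktis gives no verified transconjugants by week two, switch to whichever Psychrobacter and vector pairing worked. Plain pBBR1 may not replicate in some Psychrobacter strains, though results differ between labs, so recover the intact empty vector from your isolate before relying on it. A mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR, is a safer backup and worth requesting now.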